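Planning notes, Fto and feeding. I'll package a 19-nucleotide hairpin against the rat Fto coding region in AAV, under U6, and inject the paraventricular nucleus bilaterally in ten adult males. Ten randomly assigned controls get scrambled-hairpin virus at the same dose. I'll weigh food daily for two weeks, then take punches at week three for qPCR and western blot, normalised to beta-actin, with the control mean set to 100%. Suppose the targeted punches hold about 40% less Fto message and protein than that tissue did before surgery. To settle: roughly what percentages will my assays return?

My 40% drop is relative to the tissue before surgery, but my assays compare it with scrambled-virus tissue, so I need those baselines to agree. Could the scrambled hairpin itself move Fto? Strong U6 expression can saturate Exportin-5 and Argonaute and stress neurons. If controls lost 10% of their Fto, I'd read 60/90, or 67%. They would have to lose 25% to halve the apparent knockdown. At a tolerated dose, I have no reason to expect that much change in a broadly expressed gene relative to actin.

Could protein lag behind message? AAV expression builds over roughly one to two weeks, whereas message turns over in hours and the protein probably within days, so week three should leave little lag. Untransduced cells dilute knockdown, but my 40% already describes the whole punch, so I shouldn't discount it again. Abundant actin can saturate a blot, though with equal loading in the linear range that won't distort the ratio.

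I expect controls at 100% and targeted punches at about 60% in both assays. That means a normalised qPCR shift of about 0.7 cycles and an Fto-to-actin band ratio around 0.6 of control, with group means plausibly falling at roughly 50 to 70%.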